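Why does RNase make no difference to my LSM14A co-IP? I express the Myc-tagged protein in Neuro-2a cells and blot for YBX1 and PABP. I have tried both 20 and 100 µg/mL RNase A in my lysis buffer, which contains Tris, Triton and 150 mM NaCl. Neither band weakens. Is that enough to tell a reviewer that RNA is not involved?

Both doses were tested at 150 mM NaCl, where RNA in a tightly packed particle can remain out of the enzyme's reach. Your partners could therefore still be attached through RNA.

Set up two tubes of pre-cleared lysate at each of 150, 450 and 600 mM NaCl. The salt must be present while the enzyme works. Add 100 µg/mL RNase A to one and buffer to its twin. Try 30 minutes at 25 °C, but check the remaining RNA, since that timing is unvalidated and salt changes enzyme activity. Then precipitate and wash everything alike.

Normalize each partner to LSM14A and divide the treated value by its twin's, using about four independent lysates. A ratio near one at 150 mM that drops at higher salt points to shielded RNA. If the untreated twin also loses the band, try an intermediate concentration. A ratio that stays near one favors protein-mediated binding, although stubborn PABP needs an RNase I test because poly(A) is a poor RNase A substrate.

The packing explanation is inferred from limited evidence, so let these controls decide for your bait.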